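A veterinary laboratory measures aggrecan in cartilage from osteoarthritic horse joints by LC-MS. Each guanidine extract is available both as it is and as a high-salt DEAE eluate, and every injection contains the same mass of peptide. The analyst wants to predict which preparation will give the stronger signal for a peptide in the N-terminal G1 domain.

High-salt retention depends on glycosaminoglycans, which cleaved G1 fragments can lack. Suppose an extract holds N copies of a peptide in protein mass M. Recovering fractions f and p of these changes the signal from N/M to fN/(pM), a ratio of f/p at comparable response. Signal therefore falls whenever f is below p.

With extensive cleavage, expect weaker G1 in the eluate, while G3 may rise and mask this in protein totals. Measure total G1 in the unfractionated extract, and check each domain's ratio in paired injections, since cartilage may balance differently.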